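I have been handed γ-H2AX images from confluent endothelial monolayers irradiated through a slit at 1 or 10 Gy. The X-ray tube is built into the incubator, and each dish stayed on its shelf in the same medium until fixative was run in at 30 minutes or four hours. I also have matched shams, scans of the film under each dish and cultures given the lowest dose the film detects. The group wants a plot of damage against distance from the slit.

My first thought is about what happened between exposure and fixation. Carrying live dishes in that interval can lower distant damage, probably because mixing dilutes the messengers that cells use to relay the signal. Shams would not expose that loss. These dishes, though, were exposed, incubated and fixed on one shelf in the same medium. Nothing stirred them while the response developed, so ordinary sham subtraction is right and I have no handling bias to estimate.

1. I will align each film scan with its images and draw the field border at two thirds of maximum intensity.

2. I will check that the cultures dosed at the film's detection limit show no response. Otherwise, radiation too faint for the film to record could explain some damage outside the border.

3. I will set the distance bins and one threshold for calling a nucleus positive, then apply them to exposed and sham dishes alike.

4. I will check a subset of the low-magnification calls against foci measured at high magnification. Bystander scores can be just a few percent, so a poor threshold could swamp them.

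5. For each bin, I will calculate 100 × positive nuclei / total nuclei and subtract the percentage in the corresponding bin of shams fixed at the same time.

6. I will plot that excess against distance for each dose and time, showing the variation between independent cultures. I can add curves normalised to the border to compare shapes, but I will keep the absolute values beside them.

I should not assume that ten times the dose gives more bystander damage, and two time points will not locate a peak. Within those limits, I can present the curves as the undisturbed response. The methods paragraph will state that the cultures were fixed in place, and I can start aligning the films today.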